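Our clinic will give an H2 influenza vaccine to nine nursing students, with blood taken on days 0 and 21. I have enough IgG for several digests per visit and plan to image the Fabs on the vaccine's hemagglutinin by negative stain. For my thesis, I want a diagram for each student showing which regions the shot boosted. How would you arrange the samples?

Serum Fabs from an H2 vaccinee can occupy a new site on H1 hemagglutinin, which nearly every adult has encountered, while that site looks bare on H2. This is documented for just one epitope in one person, but you should design around it.

Give each student four tubes: day 0 and day 21, each with H2 or H1. Compare days within each protein. If a site emerges only on H1, test both sera for a rise by quantitative competition on H1. Draw both proteins in every diagram, and label bare H2 regions "undetected" instead of "unboosted".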